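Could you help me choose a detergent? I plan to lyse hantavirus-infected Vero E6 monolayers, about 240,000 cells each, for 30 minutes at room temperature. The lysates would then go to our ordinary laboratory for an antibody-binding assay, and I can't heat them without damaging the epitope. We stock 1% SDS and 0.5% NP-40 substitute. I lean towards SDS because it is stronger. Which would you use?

Start with the NP-40 substitute. Hantavirus-infected monolayers can remain infectious after 30 minutes in unheated 1% SDS, whereas the milder detergent leaves no detectable Tula, Andes or Hantaan virus in Vero E6 monolayers. Nobody knows why, but harshness is no guide to safety here.

Remove the medium, add 100 µl of 0.5% NP-40 substitute per monolayer, and wait 30 minutes at room temperature. Check on uninfected material that your assay tolerates it, and settle any buffer additives now, since a complete buffer may behave differently.

Then run that exact protocol on your heaviest infected sample in triplicate. Remove the detergent by ultrafiltration, culture the retained material on fresh cells for 7–9 days, and test the supernatant by immuno-plaque assay. Process PBS-treated infected cells alongside, and spike some processed uninfected lysate with a little virus. Both controls must grow virus for a negative to count. Passage negative cultures further, and reject the protocol if any treated replicate yields virus.

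Keep every lysate in containment until those conditions have passed and received biosafety approval.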